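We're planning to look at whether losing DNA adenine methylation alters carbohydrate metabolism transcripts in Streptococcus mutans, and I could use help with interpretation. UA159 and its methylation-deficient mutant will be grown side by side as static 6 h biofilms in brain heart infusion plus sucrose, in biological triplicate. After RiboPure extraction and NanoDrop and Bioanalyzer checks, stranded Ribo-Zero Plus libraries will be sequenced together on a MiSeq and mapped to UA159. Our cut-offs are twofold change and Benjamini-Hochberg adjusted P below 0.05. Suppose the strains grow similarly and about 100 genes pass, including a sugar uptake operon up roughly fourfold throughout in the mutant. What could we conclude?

Sequencing counts reflect each transcript's share of the RNA recovered and converted to cDNA. Genomic adenine methylation is not copied into that cDNA, so its loss should not directly alter detection. If expression were unchanged, the operon would sit near a ratio of one, and few genes beyond any deleted ones would pass both cut-offs.

Could processing produce the signal instead? Depletion, priming and mapping all have biases, but these depend largely on sequence, which is essentially identical in the two strains. The cultures are grown side by side and the libraries sequenced together. An artefact would have to favour one whole operon fourfold, consistently in the mutant. Residual genomic DNA would give diffuse reads on both strands and tend to flatten differences, while modest MiSeq depth would mainly hide weak transcripts. Neither plausibly explains this pattern.

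Sugar operons also respond to growth phase and carbohydrate availability. Matched medium, harvest time and growth make a gross mismatch unlikely. Subtler changes in sugar use or biofilm structure could contribute, but these would be indirect consequences of the mutation, and the transcript differences would still be real.

The supported conclusion is that the methylation-deficient mutant has altered levels of about 100 transcripts in 6 h sucrose biofilms, including a coordinated, roughly fourfold rise in a sugar uptake operon. This supports an influence of adenine methylation on carbohydrate-related gene expression. It does not yet establish direct control by promoter methylation or faster sugar uptake, which complementation, mutation of promoter methylation sites and an uptake assay could address next.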